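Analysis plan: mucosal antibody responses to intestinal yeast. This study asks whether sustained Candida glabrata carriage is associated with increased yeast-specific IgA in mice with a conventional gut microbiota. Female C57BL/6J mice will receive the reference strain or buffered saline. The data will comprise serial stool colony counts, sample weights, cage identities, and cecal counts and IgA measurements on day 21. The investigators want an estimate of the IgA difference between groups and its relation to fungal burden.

**Prerequisite.** IgA can be related to sustained carriage only if carriage occurs here. Untreated mice can retain about 10³ CFU/g in the cecum for three weeks, but the evidence is confined to one facility. Comparable doses can be cleared within days elsewhere, and the cause is untested. A local pilot spanning several cages will therefore come first.

**Animals.** Acclimated eight-week-old mice in filter-top cages will receive standard chow and plain water from arrival, with no immunosuppression. Customary antibiotic conditioning is omitted because it would change the microbiota specified in the question. Mice will receive 10⁸ cells by a single gavage on day 0. Saline controls will be housed apart.

**Measurement.** Individual stools from days 1, 3, 7, 10, 14, 17 and 21, and terminal ceca, will be weighed, homogenized and plated on chromogenic Candida agar, always including undiluted material.

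CFU/g = colonies × dilution factor × homogenate volume ÷ (plated volume × mass in grams).

One colony sets each sample's detection limit. For 40 mg in 0.4 mL with 0.2 mL plated in total, it is 50 CFU/g.

**Pilot decision.** The study will proceed if most mice reach a plateau and remain positive on day 21 while controls are negative. Early positives alone will not qualify, as they may represent transit. A 10⁵ CFU/g cutoff will not be used, because it would reject a working model.

**Failure.** Inoculum viability and detection limits will be checked first. If both are adequate, clearance will be accepted as real. Any subsequent use of ampicillin, at 1 mg/mL in drinking water, will be reported as addressing an altered microbiota.

**Main analysis.** We will report the fraction positive and log CFU/g at each time. IgA will be compared by assigned group, accounting for cage, and then related to burden. Mice that clear the yeast will be retained and described as transiently exposed. Conclusions will not extend past day 21.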